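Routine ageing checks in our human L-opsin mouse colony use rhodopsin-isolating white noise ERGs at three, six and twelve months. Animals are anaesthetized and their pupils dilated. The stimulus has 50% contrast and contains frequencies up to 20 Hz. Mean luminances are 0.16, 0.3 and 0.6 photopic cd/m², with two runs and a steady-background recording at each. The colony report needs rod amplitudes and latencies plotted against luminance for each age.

Use ordinary trough-then-peak measurement for this protocol. That approach becomes misleading in these mice at about 2.5 to 10 cd/m², where rhodopsin stimulation can produce an inverted cone-like waveform that must be reported separately. Our brightest level is 0.6 cd/m², within the range of normal rod waveforms, so all three levels belong on the curves.

1. Cross-correlate each recording with rhodopsin excitation to obtain the impulse response. Do not substitute an LED's drive waveform, because it may run opposite to that excitation.
2. Put the steady-background recording through the same calculation. This shows how large a deflection noise alone can produce, which matters if older animals respond weakly.
3. Correlate the two runs point by point, and average them if they agree. Poor agreement is a reason to inspect electrode contact and signal size.
4. Take the mean of the first 6 ms as baseline, so that every trace has a consistent reference.
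5. Find the N1 trough near 32 ms and measure its depth from baseline, which removes any offset.
6. Find the following P1 peak near 60 ms and measure it from N1, to capture the full upward swing.
7. Measure the late N2 trough, at 105 to 140 ms, from baseline. Expect it to shrink roughly fourfold from the dimmest level to the brightest, so do not read that decline as disease.
8. Measure all latencies from zero lag, so that timing is comparable between sessions.
9. Plot every measure at all three luminances and compare ages at matching levels, because light level itself changes the response.

Results vary between laboratories, so treat these timings as guides and confirm on your own traces that the markers sit on the intended peaks.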